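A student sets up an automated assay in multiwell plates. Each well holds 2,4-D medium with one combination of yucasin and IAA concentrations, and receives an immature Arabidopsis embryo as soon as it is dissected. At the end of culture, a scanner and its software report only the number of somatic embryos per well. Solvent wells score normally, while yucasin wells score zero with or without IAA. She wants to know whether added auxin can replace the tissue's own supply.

**Do the zeros show that IAA cannot restore embryogenesis?**
No. Immediate yucasin exposure can kill freshly dissected embryos, and the software scores dead and living unproductive explants alike.

**What should she change?**
She should culture all embryos for one day without yucasin, then transfer every group, including solvent controls, into the test wells.

**What must she confirm before interpreting the counts?**
She must confirm that treated explants grew and did not bleach and arrest. Healthy controls cannot establish this, and only one laboratory has described the lethality, so she should inspect the wells herself.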